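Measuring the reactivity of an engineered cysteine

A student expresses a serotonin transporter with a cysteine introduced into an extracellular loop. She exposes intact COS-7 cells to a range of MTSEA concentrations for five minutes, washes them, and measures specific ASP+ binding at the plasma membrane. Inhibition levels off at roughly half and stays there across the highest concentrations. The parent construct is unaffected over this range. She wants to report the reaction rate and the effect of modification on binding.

The usual first step is to fit the concentration curve with a free plateau and convert its midpoint to a rate constant. That is the correct treatment here.

Observed inhibition is the product of the fraction modified and the effect on each modified protein. When a cysteine faces the cytoplasm, the plasma membrane can keep the first factor low even at millimolar MTSEA, and detergent must be titrated before the curve is interpreted. This student's cysteine is in an extracellular loop. No membrane separates it from the reagent, so detergent titration is unnecessary.

She should normalize specific binding to reagent-free cells and take the IC50 as the concentration producing half of the maximal inhibition. The rate constant is k = ln(2)/(t × IC50). With t equal to 300 seconds and IC50 in molar units, k has units of M⁻¹ s⁻¹.

The unaffected parent ties the effect to the introduced cysteine, and the plateau supports the conclusion that modified transporters retain about half their binding under these assay conditions. It does not establish that the residue contacts substrate.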